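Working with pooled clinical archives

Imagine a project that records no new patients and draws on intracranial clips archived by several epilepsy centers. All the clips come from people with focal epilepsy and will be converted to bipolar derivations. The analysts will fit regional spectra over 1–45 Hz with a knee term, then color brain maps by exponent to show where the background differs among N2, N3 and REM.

A quick reading of those maps would wrongly suggest that sleep stage makes little difference to the background. The maps would look alike because the knee-model exponent is nearly unchanged across these stages. The fitted bend, meanwhile, lies clearly lower in N3.

The main maps should therefore show knee frequency. For each region and stage, fit log10 P(f) = b − log10(k + f^χ) and plot k^(1/χ). Repeat the fit with k fixed at zero to obtain the straight-line exponent, which distinguishes all three stages. An archive needing only stage labels could use that simpler measure about as successfully.

To decide what the legend may claim, compare the models by the Bayesian information criterion within each stage. Use the straight-line exponent wherever its model scores lower. Elsewhere, fit separate lines well below and well above the bend, and report a shift where plateaus exist and the upper slopes agree across stages. Where they do not, supply both slopes and mark the knee as descriptive. Mark it that way, too, where the range is too short to check. Publish the knee maps with companion maps of both exponents.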